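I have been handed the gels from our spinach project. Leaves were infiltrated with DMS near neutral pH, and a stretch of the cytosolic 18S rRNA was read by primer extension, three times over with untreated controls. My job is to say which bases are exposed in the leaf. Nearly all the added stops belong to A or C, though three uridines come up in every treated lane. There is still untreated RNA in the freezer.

Dropping those uridines could lose information, and calling them odd folding would be premature. Leaf RNA contains pseudouridine, which sequences as U and seems more reactive toward DMS. Support for that link is thin and differs between labs, so I need my own test.

I'll plot reproducible, above-control U and G stops separately, marking them missing only for folding. Then I'll give 30 micrograms of the untreated RNA 0.17 M CMCT in denaturing urea-bicine-EDTA, near pH 9, for 10 minutes at 37 °C. After precipitation comes four hours at 37 °C in 50 mM sodium carbonate, 2 mM EDTA, pH 10.4, which leaves this carbodiimide attached only to pseudouridine.

I'll extend beside a no-CMCT sample, leaving strong natural stops unscored. Widespread G and U bands would suggest incomplete reversal.

Stops with both reagents probably mean exposed pseudouridine, and CMCT alone probably means shielded pseudouridine. DMS alone leaves an unusual environment plausible. Until then, my legend will read "possible pseudouridines, alternatively local environment," and I won't call any silent U paired or unmodified.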